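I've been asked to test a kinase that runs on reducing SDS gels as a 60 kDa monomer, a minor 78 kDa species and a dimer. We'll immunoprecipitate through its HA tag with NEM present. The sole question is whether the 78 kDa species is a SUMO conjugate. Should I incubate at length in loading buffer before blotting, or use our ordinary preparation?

A form that survives SDS makes me think about access, because probes miss sites that are tucked away. Mouse TMC1, for instance, reaches the cell surface but takes up little surface label, probably because its reactive lysines are obstructed. My dimer could likewise hide SUMO while staining for HA, until prolonged incubation in 2× SDS buffer freed its subunits.

That would mislead me only if I drew a conclusion about the dimer. The 78 kDa species is too small to contain two full subunits and runs well clear of it. Nothing hidden higher up can change that band's identity. I'll use our ordinary preparation and see whether SUMO and HA coincide at 78 kDa.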